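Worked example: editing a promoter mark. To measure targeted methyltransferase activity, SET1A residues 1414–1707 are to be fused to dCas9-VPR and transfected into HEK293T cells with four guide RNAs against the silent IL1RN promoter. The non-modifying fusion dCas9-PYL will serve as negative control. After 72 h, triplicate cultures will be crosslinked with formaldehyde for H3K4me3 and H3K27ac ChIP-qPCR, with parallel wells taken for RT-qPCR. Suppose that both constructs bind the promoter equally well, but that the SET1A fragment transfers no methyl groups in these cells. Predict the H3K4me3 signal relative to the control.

My first instinct is that no methyl transfer means no extra H3K4me3, but I should check where that logic comes from. Comparing an editor with an inert dCas9 fusion works for constructs whose only active part is the enzyme. It relies on the scaffold leaving chromatin alone, or at least affecting it equally in both arms.

This construct lacks that property. It carries VPR, a powerful activator made of VP64, p65 and Rta, whereas dCas9-PYL does not. Silent IL1RN in HEK293T cells responds strongly to such activators with pooled guides. VPR recruits p300/CBP and the transcription machinery, and newly active promoters acquire H3K4me3 from endogenous SET1/MLL complexes. Seventy-two hours is ample, and from a silent baseline the gain should be readily measurable. Nucleosome loss could blunt it at the start site, but is unlikely to cancel it across the flanking nucleosomes.

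I also wonder whether the SET1A fragment could recruit cellular methyltransferases simply by being tethered. It can bind WDR5 and associated subunits, but those mainly support the bound SET domain itself. Any such contribution is probably small beside that of VPR.

I therefore predict H3K4me3 clearly above the dCas9-PYL control, plausibly severalfold as a rough estimate, with increased H3K27ac and IL1RN mRNA, despite the fragment transferring nothing. That would look misleadingly like successful editing. To measure catalysis, I would compare against the same dCas9-VPR fusion carrying a catalytically dead SET1A fragment, include dCas9-VPR alone and normalise to total H3. Here, the nominally active and dead versions should match.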